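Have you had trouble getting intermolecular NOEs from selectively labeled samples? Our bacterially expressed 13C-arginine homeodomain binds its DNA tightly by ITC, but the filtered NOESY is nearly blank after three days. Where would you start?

I'd start with sensitivity and setup. With only arginine labeled, you should also see NOEs from arginines to the unlabeled protein residues, so a nearly blank spectrum says little about DNA contacts.

Record a carbon HSQC of the complex, then short 2D NOESY planes with and without the filter.

- If the HSQC is strong but the filtered plane is empty, suspect setup or relaxation losses. Recalibrate pulses, match the filter to about 130 to 145 Hz, and test a known sample. Try 120 to 150 ms mixing in D2O, ideally at 0.5 to 1 mM complex.
- If arginine peaks fade only on adding DNA, suspect exchange broadening, which side chains can show despite tight binding. Try 30 to 35 °C, 50 mM salt or less, and a slight DNA excess, checking binding through the imino shifts.
- If the free protein is weak too, check incorporation by intact mass. Ordinary E. coli can label poorly at 40 mg/L arginine or less, even when that covers growth on paper. If incorporation is low, try 100 to 120 mg/L. The threshold may not hold everywhere, so check a small culture first and go up to about 200 mg/L if needed.

If only the DNA crosspeaks are missing, the carbon-bound protons may be too distant, since arginine often binds through its guanidinium. Look first for NOEs from the N-terminal arm to sugar H1′ and H4′. Your fallback is a 15N-labeled sample and an Hε-detected NOESY in H2O near pH 6, with nitrogen centered at 85 ppm.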